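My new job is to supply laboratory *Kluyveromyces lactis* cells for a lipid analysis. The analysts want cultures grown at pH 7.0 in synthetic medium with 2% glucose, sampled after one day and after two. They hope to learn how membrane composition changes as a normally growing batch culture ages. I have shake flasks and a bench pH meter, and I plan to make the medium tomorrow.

The usual approach would be ammonium sulfate medium adjusted to pH 7, but it won't stay there. Budding yeast takes it to around pH 3.5 in two days, so I would be confusing culture age with acid exposure. The easy fixes cost time in lag, as happens in baker's yeast with unbuffered urea alone or with just 35 mM citrate-phosphate at neutrality.

A lightly buffered blend of ammonium and urea works in laboratory *K. lactis*, giving normal growth and less than half a unit of drift, so I can go straight to it.

For one liter I need 2.5 g each of ammonium sulfate and urea, 1.7 g of yeast nitrogen base free of amino acids and ammonium sulfate, 20 g of glucose and the strain's supplements. The buffer is citrate-phosphate at one-tenth strength, which means 16.5 mL of 1 M Na₂HPO₄ and 1.8 mL of 1 M citric acid. I'll bring it to 7.0 with whichever stock it needs. Urea breaks down on heating, so the bottle gets filter-sterilized.

I'll make that tomorrow and send each pellet off with its supernatant pH written on the sample sheet.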